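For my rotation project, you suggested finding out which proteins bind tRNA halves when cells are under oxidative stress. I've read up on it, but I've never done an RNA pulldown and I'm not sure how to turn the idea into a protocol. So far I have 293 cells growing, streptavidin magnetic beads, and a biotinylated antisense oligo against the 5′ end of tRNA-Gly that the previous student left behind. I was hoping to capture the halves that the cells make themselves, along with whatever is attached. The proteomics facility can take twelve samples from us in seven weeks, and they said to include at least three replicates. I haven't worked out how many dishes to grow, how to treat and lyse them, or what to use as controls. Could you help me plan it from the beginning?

I'd use a synthetic biotinylated 5′ half as bait. Your antisense oligo will also capture the far more abundant full-length tRNA, and bound proteins may hide its target. Endogenous capture needs crosslinking and size separation, which is ambitious for seven weeks.

1. In week one, order the Gly half and a scrambled control, HPLC purified, with a 5′ phosphate and 3′ biotin. Two baits, with stressed and vehicle-treated lysates from three independent cultures, make twelve samples.
2. While waiting, treat cells at 80% confluence with 100 µM menadione for two hours. Arsenite, the usual choice, may trigger cleavage independently of oxidation. This may not hold in every line, so titrate dose and time in your 293 cells and confirm cleavage by northern, using your inherited oligo as the probe. Check that 5 mM N-acetylcysteine blocks it, and confirm with a non-thiol antioxidant, since thiols react with menadione. If induction is weak, try U2OS.
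3. Pilot in week three with one 15 cm dish per pulldown. Lyse on ice in 1 mL of 25 mM Tris pH 7.5, 150 mM NaCl, 2 mM magnesium chloride and 0.5% NP-40, with RNase, protease and phosphatase inhibitors. Spin at 16,000 g for ten minutes.
4. Preclear the lysate with bare beads. Bind 200 pmol of bait to 50 µL of fresh beads, wash, and rotate with 1 to 2 mg of protein for two hours at 4°C.
5. Wash four times in lysis buffer, then check by silver stain and a western for YB-1, a known binder of several tRNA fragments. Include a beads-only control, and try 300 mM salt if background is high.
6. Run the replicates in weeks four and five, leaving time for a repeat. Finish with detergent-free washes, and ask the facility about on-bead digestion.

Prioritize proteins enriched over scrambled, then ask which change with stress. Since this shows binding in lysate, follow up by immunoprecipitating your best hit and probing for the endogenous half.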